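Hi-C maps which stretches of chromosome touch, and begins by cutting DNA inside fixed cells. In tissue slices much thicker than 10 µm, the cutting enzyme works poorly although a smaller enzyme succeeds, possibly because the larger one struggles through the crosslinked tissue.

Geneticists, meanwhile, keep mutant bacteria alive by feeding them what they can no longer make. Yet supplying the wall ingredient diaminopimelate yields no such mutants in Vibrio natriegens, which possibly cannot import it. Both methods depend on an added substance finishing its journey.

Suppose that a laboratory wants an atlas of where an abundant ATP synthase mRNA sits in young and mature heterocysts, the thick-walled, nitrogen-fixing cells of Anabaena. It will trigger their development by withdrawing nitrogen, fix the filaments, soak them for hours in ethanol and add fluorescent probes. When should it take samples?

These probes have a journey too, and if it is blocked, their target will seem absent. They correspond to the enzyme and the nutrient, and the heterocyst envelope to the tissue and the bacterial membranes. Dark cells could persuade the laboratory to end its atlas early.

Unlike an overly thick slice, however, this obstacle eases with time, which neither comparison would predict. Heterocysts label until about 20 hours, go blank at 24, and label again at 48. Probably the fresh envelope is tight and grows leaky with age.

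The laboratory should therefore sample at 8–20, 24 and 48 hours, continuing past any blank and confirming the timing in its own strain. It should not write off late positives as newly developing cells. Maturity should be judged separately, from reduced pigment and a thick envelope, and the labeled fraction reported for each stage.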